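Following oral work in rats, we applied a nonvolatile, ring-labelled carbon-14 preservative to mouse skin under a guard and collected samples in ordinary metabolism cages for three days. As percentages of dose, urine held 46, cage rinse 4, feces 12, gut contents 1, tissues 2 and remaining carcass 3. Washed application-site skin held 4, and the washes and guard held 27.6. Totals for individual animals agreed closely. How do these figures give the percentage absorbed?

The fractions add up to 99.6% of the dose, which leaves almost no room for an uncollected route of loss. The usual sum is valid, as the balance shows.

First, account for where applied label can go. It stays on the surface, lodges in the local skin, or enters the body. Label that enters is retained, excreted or breathed out. These cages collect everything except breath, so

100 = surface + site skin + retained + excreted + missing,

where the missing term includes exhalation and handling losses.

Second, calculate the absorbed label that was collected. The excreted part is 46 + 4 + 12 = 62%, and the retained part is 1 + 2 + 3 = 6%. Together they make 68%.

Third, solve for the remainder:

missing = 100 − 27.6 − 4 − 68 = 0.4%.

Fourth, consider what that remainder could hide. Exhaled label has been absorbed, so true absorption is 68% plus whatever left in the breath. Mice given a small skin dose can convert an appreciable share to CO₂, even from a nonvolatile, ring-labelled compound that yields almost none in rats. That is why a new species or route normally calls for sealed chambers with expired-air traps, and why an untrapped study with a sizeable gap gives only a lower bound. Here, even if the whole remainder had been exhaled, absorption would be 68.4%, give or take measurement error.

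Fifth, compare the gap with the absorbed amount, since a high recovery can be reassuring for the wrong reason when most of it is washed off the skin. The ratio is 0.4/68, well under one part in a hundred, and the close agreement among animals means that the mean conceals no poor balance.

Finally, report 68% absorbed with its between-animal variation, a further 4% potentially absorbable in site skin, and 99.6% recovered. No adjustment or repeat is needed.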